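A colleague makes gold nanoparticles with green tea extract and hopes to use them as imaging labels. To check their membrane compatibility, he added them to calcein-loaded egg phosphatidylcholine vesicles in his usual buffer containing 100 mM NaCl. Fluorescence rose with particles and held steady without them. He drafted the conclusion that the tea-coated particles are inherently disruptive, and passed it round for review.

Dye release reflects the particle, the membrane and the surrounding solution together. Citrate-stabilised gold, for instance, can open phosphocholine vesicles in 100 mM NaCl, although in low salt it binds and deforms them with hardly any leakage. Salt by itself gives a steady baseline, so his control cannot distinguish inherent disruption from disruption that needs salt. Whether a tea coating behaves similarly has to be tested, chiefly by replacing the NaCl with sucrose.

1. He should encapsulate 50 mM calcein in a weak buffer, such as 3 mM citrate, and transfer the vesicles into buffered sucrose by size exclusion to remove outside dye.
2. He should make sucrose and NaCl media that share a buffer and pH, adjusting both to the measured osmolarity of the dye solution.
3. He should follow fluorescence over time in both media, with and without particles, keeping the vesicle batch and particle-to-lipid ratio unchanged. This comparison decides whether his conclusion survives.
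4. He should repeat with neither osmolyte, including a blank for osmotic leakage. If particles add no release there either, sugar protection is an unlikely reason for a quiet sucrose trace.
5. He should lyse with Triton and express release as 100 × (F − Fblank)/(FTriton − Fblank), using the corresponding medium's blank. He should also test whether the particles quench free calcein.
6. He should examine binding and aggregation in each medium with electron microscopy, light scattering and the plasmon absorption peak, since fluorescence establishes neither attachment nor mechanism.

If the particles release dye in both media, he can say that they do not need added salt. If they do so only in NaCl, he should replace "inherently disruptive" with a statement of salt-dependent leakage. That would still matter for an imaging label, because physiological fluids are salty, though cells and protein-containing media need separate tests. For now, his claim must name the buffer he used.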